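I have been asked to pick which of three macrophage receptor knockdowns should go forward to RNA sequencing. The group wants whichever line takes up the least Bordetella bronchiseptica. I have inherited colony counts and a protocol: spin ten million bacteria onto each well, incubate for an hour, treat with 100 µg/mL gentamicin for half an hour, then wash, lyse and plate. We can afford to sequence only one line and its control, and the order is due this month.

Before I rank anything, I need to know that these colonies came from inside the cells. True recovery can be just 0.01% of input, or 1,000 colony-forming units (CFU) here. Even a 99.9% kill would leave 10,000 outside, and washing won't remove those that adhere. I could end up sequencing the least sticky line.

The inherited dose is the usual one for enteric bacteria, and this organism can need ten times as much in half an hour. That figure rests on one strain background and one macrophage line, with no kill curve, so I will establish our own dose and repeat the measurement.

1. I will expose the full inoculum to 0.25, 0.5, 1 and 2 mg/mL gentamicin in cell-free assay medium for 30 minutes at 37 °C, wash out the drug and plate everything. The lowest dose that repeatedly gives no colonies becomes our dose. The ranking depends most on this.
2. I will infect for an hour at about 100 bacteria per cell without spinning. Forced contact speeds cytotoxic damage, and leaky macrophages admit the drug.
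3. I will treat for 30 minutes at the chosen dose. For 1 mg/mL, that means 20 µL of 50 mg/mL stock per mL of final volume.
4. Before lysis, I will measure lactate dehydrogenase in the medium. If it exceeds uninfected controls, I will cut the inoculum or infection time.
5. I will wash, lyse in 0.5% Triton X-100, plate, and calculate percent recovery as 100 × recovered CFU / input CFU.
6. I will check that input CFU times the cell-free surviving fraction falls far below my lowest count.

Parallel wells will get 40–100 nM bafilomycin A1 with the gentamicin, since higher counts there would point to lysosomal killing during treatment. A high gentamicin dose might also reach internalized bacteria, so I will place the order once microscopy that separates internal from surface bacteria supports the ranking.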